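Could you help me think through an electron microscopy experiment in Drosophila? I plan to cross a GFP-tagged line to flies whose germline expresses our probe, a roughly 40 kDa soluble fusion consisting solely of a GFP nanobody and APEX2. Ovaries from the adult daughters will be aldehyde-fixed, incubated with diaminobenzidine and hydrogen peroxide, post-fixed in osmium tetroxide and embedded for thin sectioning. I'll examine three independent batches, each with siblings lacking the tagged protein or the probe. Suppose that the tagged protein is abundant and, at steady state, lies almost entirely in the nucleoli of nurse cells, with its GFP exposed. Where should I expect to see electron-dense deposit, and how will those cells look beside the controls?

The nanobody holds APEX2 wherever it meets accessible GFP, and the enzyme lays down a local polymer that osmium makes electron-dense. The probe must therefore reach the nucleoli while the cells are alive. It has no nuclear localisation sequence, but would it need one? Nuclear pores slow passive movement progressively with size, and a soluble 40 kDa protein still crosses on a timescale of roughly minutes to hours. Nurse cells develop over days, and abundant nucleolar GFP will trap probe as it arrives. Some may also enter already bound to newly made target. Entry should not limit you.

Expect strong deposit in the large, lobed nurse cell nucleoli, with paler surrounding nucleoplasm and cytoplasm, whose background will depend on how much probe remains unbound. Siblings with probe but no tagged protein should show diffuse staining through cytoplasm and nucleoplasm, without comparable nucleolar enrichment. Siblings without probe should show only normal osmium contrast. Their nucleoli will be naturally somewhat dense, but your labelled ones should be distinctly darker under matched imaging conditions.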